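When does a count of one mean more than one?

Caffeine toughens biofilms of the dental bacterium *Streptococcus mutans*, probably by inducing a protein that binds cells to their matrix. Sonication that disperses untreated films then leaves clumps. Each clump should grow into just one colony, so plating is expected to exaggerate killing.

Purified gene delivery vectors can also gather into clusters in neutral buffer, probably held by envelope sugars. Light scattering then reports a diameter several times that of a lone particle. Both methods assign a whole group to a single member.

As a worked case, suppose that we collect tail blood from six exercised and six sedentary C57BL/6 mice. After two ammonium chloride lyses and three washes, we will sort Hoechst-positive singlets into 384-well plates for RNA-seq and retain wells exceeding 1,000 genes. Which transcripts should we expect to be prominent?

The sorted event, like the colony or scattering particle, is presumed solitary, and any hidden partner adds to its contents. Hoechst reveals nuclei, which red cells and reticulocytes lack. They can supply globin RNA while a leukocyte supplies the thousand genes, making a good cell look erythroid.

The frequency cannot be deduced from analogy. Limited evidence puts globin in roughly 40% of passing wells despite this cleanup, possibly rivalling housekeeping and lineage genes in the worst. Its discrete tiers suggest co-sorting. Unlike a clump, a lysed well cannot be dispersed, so the correction belongs in the analysis. Average log(counts per million + 1) across Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, and divide the histogram at its valleys. Retain identifiable leukocytes with enough non-globin reads, and include tier as a covariate when testing exercise.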